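A fly geneticist would naturally assume that a long-accepted null mutant makes no protein. Yet one such mutant of the engulfment receptor Draper retains some, probably enough to keep the pruning of developing neurons mostly normal. Disrupting the coding sequence impairs pruning consistently. The older mutant therefore suggests a backup receptor that isn't needed to explain anything.

In general, work done by an unnoticed remainder gets credited to something else.

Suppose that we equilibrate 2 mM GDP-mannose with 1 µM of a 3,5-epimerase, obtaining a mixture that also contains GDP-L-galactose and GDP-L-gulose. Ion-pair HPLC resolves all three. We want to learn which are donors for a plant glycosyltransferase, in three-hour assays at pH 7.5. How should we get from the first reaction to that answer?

The obvious route, filtering and then watching peaks shrink, takes the filtrate for a null. Epimerase activity can survive ultrafiltration, however. Like leftover Draper, it would do work credited elsewhere: by replenishing the true donor from the other two, it would make one substrate look like three.

If you filter, add fresh GDP-mannose to some filtrate and watch for epimerisation for the full three hours. Filtrate alone reveals nothing, being already at equilibrium. If activity remains, remove it another way and retest, confirming that the sugars survive. Offer the transferase GDP-mannose that has never met epimerase, too. Then identify the products, including those in early samples, and assign donors from products formed in reactions shown to lack epimerase activity.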